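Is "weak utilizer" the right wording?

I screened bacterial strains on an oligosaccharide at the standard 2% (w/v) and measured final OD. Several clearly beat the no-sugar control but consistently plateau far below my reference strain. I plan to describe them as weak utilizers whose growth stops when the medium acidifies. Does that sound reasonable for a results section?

Best answer: Neither claim is established yet. Raising oligosaccharide concentration can reduce final biomass, so 2% may hide almost half of a strain's attainable yield. Nobody knows how widespread this is, so check yours.

Repeat at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for about 72 hours, with identical inocula and base medium. Judge each strain by its highest reproducible, blank-corrected final OD, and state the concentration. A simple acid limit would make yield level off with added sugar. If yours falls, that explanation is insufficient, and you should measure pH and residual sugar before proposing a cause.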